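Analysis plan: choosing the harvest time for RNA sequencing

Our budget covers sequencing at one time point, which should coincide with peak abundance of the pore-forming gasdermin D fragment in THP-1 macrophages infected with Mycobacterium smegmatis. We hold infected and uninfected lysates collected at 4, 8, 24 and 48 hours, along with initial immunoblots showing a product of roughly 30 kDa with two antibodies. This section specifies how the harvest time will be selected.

The customary choice would be the time with the strongest 30 kDa signal. However, that signal may combine the canonical fragment with a neighboring one that both antibodies also detect, and their sum could peak at the wrong time. Because this pattern is little studied, we will check by rerunning the series, resolving 1–2 kDa differences, beside differentiated THP-1 cells stimulated with 100 ng/mL LPS (four hours) followed by 20 µM nigericin (30 minutes). We will measure solely the band aligned with that control's fragment and harvest when its ratio to actin is highest.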